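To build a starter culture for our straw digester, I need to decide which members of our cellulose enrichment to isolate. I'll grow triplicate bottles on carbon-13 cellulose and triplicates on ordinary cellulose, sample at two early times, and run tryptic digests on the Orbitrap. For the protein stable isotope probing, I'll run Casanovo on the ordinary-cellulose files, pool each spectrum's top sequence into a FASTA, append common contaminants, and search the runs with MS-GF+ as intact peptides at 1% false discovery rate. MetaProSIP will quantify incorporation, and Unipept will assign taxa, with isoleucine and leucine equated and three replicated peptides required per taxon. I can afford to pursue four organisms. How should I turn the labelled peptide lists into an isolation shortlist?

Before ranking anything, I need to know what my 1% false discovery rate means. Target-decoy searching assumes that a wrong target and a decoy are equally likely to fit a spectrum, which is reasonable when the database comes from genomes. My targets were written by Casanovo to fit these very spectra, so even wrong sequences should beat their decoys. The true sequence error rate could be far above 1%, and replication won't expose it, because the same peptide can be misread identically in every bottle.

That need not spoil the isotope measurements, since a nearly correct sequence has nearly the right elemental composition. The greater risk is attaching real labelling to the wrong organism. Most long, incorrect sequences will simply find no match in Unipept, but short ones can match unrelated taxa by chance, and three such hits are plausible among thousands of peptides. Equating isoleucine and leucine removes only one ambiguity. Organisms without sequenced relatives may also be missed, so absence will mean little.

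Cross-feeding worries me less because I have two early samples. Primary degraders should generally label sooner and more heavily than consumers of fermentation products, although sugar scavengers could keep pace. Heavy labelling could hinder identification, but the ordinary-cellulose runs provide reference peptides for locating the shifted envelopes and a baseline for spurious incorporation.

That leaves the database, and I should ask whether a wrong entry merely adds a bad hit or also takes away a good one. Each peptide is fragmented many times, so my pooled FASTA may hold its true sequence beside several same-mass misreadings. MS-GF+ keeps the best match, and a variant fitted to that very spectrum could win. Discarding it later wouldn't return the spectrum to the true sequence, so a real degrader could lose its evidence.

I'll therefore filter before searching. I'll build databases at Casanovo cutoffs of 0.90, 0.95 and 0.99 and repeat the whole search and MetaProSIP analysis for each. Strictness also loses true sequences, so I'll choose the cutoff giving the most replicated labelled peptides that match plausible organisms. From that search, I'll rank taxa with three replicated peptides by enrichment at the first time, using the labelled fraction to break ties. The top four distinct lineages will go to isolation, with growth on straw deciding their place in the starter.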